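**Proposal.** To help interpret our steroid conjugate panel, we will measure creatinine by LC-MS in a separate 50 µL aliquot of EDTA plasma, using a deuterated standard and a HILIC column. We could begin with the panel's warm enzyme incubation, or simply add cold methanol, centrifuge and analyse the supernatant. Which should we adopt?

**Review.** You would be throwing away a pellet while reporting a concentration for the entire sample. That gives low recovery when the target clings to the material removed. It is a real concern for panels of steroids, conjugates and prostaglandin metabolites, where 15 minutes with proteinase K and calcium at 37 °C before precipitation improves recovery, probably by releasing bound molecules. Phosphoric acid can make their recovery worse.

Such a loss requires binding, however, and this aliquot is for creatinine alone. Creatinine is small, very polar and negligibly bound to plasma proteins, so it stays in the liquid when they precipitate. An enzyme would have nothing to release. Take the second route: add the internal standard, precipitate with cold methanol, spin and analyse the supernatant.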